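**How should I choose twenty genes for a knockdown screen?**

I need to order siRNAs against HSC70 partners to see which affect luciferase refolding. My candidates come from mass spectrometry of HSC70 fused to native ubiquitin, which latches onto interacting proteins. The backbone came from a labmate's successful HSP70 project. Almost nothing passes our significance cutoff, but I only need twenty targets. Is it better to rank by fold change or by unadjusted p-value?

**Best answer**

Hold the order and remake the bait with K48R ubiquitin. Either ranking would probably select noise, because HSC70 fused to wild-type ubiquitin yields essentially no partners. HSP70 tolerates that design, which explains your labmate's success. Lysine 48 is thought to seed chains that get the HSC70 conjugates degraded, although this is inferred from one cell line.

Check that the rebuilt bait forms a ladder on a blot and that a matched control without ubiquitin's last two glycines (ΔGG) does not. Run about twelve denaturing purifications of each, plus a ubiquitin-only control. Normalize to bait, impute from the lowest 5% of intensities and divide the active mean by the ΔGG mean. Use 1,000 label shuffles for p-values, keep hits at a 5% false discovery rate and drop those found with ubiquitin alone.

Seeing HOP, HIP and HSP90 will tell you the repair worked. Then choose your twenty from proteins that recur across independent experiments, expecting only about half of a list to return every time.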